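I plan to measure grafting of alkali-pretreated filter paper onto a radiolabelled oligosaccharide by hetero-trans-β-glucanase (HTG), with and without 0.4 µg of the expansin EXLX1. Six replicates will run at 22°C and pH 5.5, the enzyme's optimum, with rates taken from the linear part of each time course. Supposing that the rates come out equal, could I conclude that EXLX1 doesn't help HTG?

Most people would ask whether both reactions had simply reached the same plateau, but your use of linear rates deals with that.

My concern is that a broad negative claim would rest on one comfortable condition. A factor can seem irrelevant merely because the circumstances that call on it were left out. A mutant of the force-sensing channel PIEZO1 can appear deaf to the drug Yoda1 in resting cells, yet respond fully when its membrane is stretched, possibly because force uncovers a second drug site.

Your equivalent of the resting cell is HTG at its best pH. One untested idea is that it loosens cellulose for itself there, leaving little for expansin to do. Your comparison would then understate the enhancement, and you would deny a partnership that exists.

Equal rates would support only "no detectable stimulation at pH 5.5". That is the expected result, because EXLX1's effect is insignificant there, although strongest at 4.5 and moderate at 6–6.8. Before claiming more, run at least triplicates with and without expansin at 4.5, 5.5, 6.0 and 6.8. Check linearity at each pH, subtract inactivated-enzyme blanks, and give the difference between rates beside their ratio, since low baselines inflate ratios.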